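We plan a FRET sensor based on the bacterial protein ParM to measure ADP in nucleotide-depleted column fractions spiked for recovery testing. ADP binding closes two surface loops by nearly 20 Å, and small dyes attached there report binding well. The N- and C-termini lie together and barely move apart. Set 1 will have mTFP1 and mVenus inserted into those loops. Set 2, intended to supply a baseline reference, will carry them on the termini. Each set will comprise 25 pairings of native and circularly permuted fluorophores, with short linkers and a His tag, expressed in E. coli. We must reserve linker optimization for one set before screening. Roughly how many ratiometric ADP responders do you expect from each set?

The 20 Å movement was reported by small dyes, so first consider what changes when you replace them. Each fluorescent protein is a barrel of about 27 kDa, and inserting it means opening the backbone and tethering both of its ends. Set 1 does this twice, in loops that must approach each other as the nucleotide cleft closes. The barrels could disrupt folding, obstruct closure or hold the cleft in one position.

Short linkers transmit movement, but they also transmit strain. Circular permutation changes how a barrel points without making it smaller. All 25 pairings therefore share the same two potentially damaging insertions, and they could easily fail together. Even bright constructs might be dead sensors, because the barrels can mature while ParM is misfolded.

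In Set 2, the ParM chain remains intact and should usually still bind ADP. Its termini barely separate, but FRET depends on orientation as well as distance. With two bulky partners held close together, a slight twist or an altered contact with the closing protein can change transfer. Here the permutations sample usefully different angles on a working scaffold. I would not assume that this set gives a flat baseline.

ParM can also polymerize, which could produce FRET between molecules, but that is driven mainly by nucleoside triphosphates, and your fractions are depleted of nucleotides. Nucleotide carried over from E. coli should largely leave during purification. The His tag is small and common to both sets, so it is unlikely to decide between them. Column buffers could affect mVenus through pH or chloride, but those should be the same before and after a buffered spike.

I expect about zero or one responder from Set 1 and roughly five from Set 2, mostly with modest ratio changes, so reserve linker optimization for Set 2. Confirm hits with a saturable ADP titration at constant pH and magnesium. I am moderately confident in that ranking and much less sure of the counts, which are forecasts from the geometry.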